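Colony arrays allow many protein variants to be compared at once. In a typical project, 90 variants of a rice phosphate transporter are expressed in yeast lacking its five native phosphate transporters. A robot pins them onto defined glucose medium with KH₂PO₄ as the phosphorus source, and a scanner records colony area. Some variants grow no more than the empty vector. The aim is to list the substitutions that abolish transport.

Each variant here must supply its colony's whole phosphorus requirement, so weakened and inactive proteins may score alike. Before listing either, pregrow the strains with 1 mM glycerol-3-phosphate (G3P), wash, and starve them of phosphorus for four hours. Pin onto 0, 0.1, 1 and 10 mM phosphate, each with and without 1 mM G3P. The supplement sustains background growth, against which slight uptake may register. A phosphate-dependent gain over empty-vector colonies on the same plate suggests residual activity. Support for this approach is limited, so verify important variants by radiotracer uptake.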